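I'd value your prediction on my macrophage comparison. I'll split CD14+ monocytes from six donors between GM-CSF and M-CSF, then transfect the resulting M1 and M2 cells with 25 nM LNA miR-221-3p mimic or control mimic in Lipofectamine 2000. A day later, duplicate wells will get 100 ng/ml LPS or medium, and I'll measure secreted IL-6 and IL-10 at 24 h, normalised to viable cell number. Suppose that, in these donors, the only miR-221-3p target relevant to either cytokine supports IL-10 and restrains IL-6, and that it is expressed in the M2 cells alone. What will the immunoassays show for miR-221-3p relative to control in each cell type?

The immunoassays respond to cytokine accumulated in the medium over 24 hours, which reflects cell number, secretion and consumption. Normalising to viable cells largely removes differences in survival, leaving the question of whether anything besides target repression could shift secretion.

One candidate is the transfection itself. Cationic lipid and synthetic RNA can stimulate macrophages, and a mimic can compete with endogenous microRNAs for Argonaute. However, the control receives the same lipid and RNA dose, so these effects should largely cancel. To overturn the prediction, the two mimics would have to differ in nonspecific activity by enough to rival repression of the target, which is unlikely with matched chemistry at 25 nM. If miR-221-3p had no specific action, both sets of wells might differ from untransfected cells, but they should resemble each other.

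A real effect could also be hidden if the target protein persisted. A day before LPS and another during stimulation is ordinarily enough for at least partial depletion, so turnover is more likely to limit the size of the response than to erase it. In M2 cells, that depletion removes both support for IL-10 and restraint on IL-6. Since secreted IL-10 itself suppresses IL-6, feedback should reinforce the pattern. In M1 cells, by the stated assumption, there is no relevant target to repress.

LPS-stimulated M2 cells should therefore show lower IL-10 and higher IL-6 with miR-221-3p than with control mimic. M1 cells should show essentially no difference between mimics in either cytokine, retaining their usual high IL-6 and low IL-10 response. Without LPS, both cytokines will probably be low or near the detection limit in both cell types, with little measurable effect of the mimic.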